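Prokka's job is to list the genes in a bacterial genome. To keep the list clean, it normally deletes protein-coding predictions that overlap an RNA gene. According to my reading, even a dubious tRNA can displace a real enzyme, and later programs inherit the gap. The general point I take is that an early exclusion can later pass for evidence of absence.

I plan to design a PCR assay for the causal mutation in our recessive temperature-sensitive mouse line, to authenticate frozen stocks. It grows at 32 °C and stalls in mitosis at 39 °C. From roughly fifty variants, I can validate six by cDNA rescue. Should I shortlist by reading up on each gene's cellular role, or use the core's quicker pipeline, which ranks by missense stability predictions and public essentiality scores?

The pipeline settles what an answer may look like before I see the list, so a true case of another shape would leave no trace. A stop codon gets no missense score and disappears like the overlapping enzyme. My rescue experiments would inherit that gap, leaving me with nothing to genotype. Unlike Prokka's single rule, though, this has two barriers: even a readmitted gene could sink on its essentiality score, usually measured at 37 °C.

I will go by cellular role. A cell can lack a protein entirely and suffer only at high temperature, so truncations stay in and dispensability at 37 °C costs nothing. I will define the arrest by staining DNA, tubulin and actin after a day at each temperature, then match it against homozygous or hemizygous variants absent from the parent. Well-matched missense changes in essential genes will share the six places with possible nulls. I will order primers once a wild-type cDNA rescues and its mutant version fails.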